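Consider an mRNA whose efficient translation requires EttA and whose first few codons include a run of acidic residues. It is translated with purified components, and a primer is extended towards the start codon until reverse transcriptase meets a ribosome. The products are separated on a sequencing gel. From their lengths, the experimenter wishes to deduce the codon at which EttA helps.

The usual approach seeks a band that vanishes on adding EttA, but it assumes that hindered ribosomes stay bound. Band strength actually reflects the number arriving at a codon multiplied by the fraction still there during primer extension.

An arriving ribosome can wait, continue or fall off, and only waiting produces a band. If the acidic peptide makes ribosomes leave without EttA, and EttA lets them continue, both lanes are blank. Identical lanes therefore cannot exclude a site.

It follows that we must force ribosomes to wait. EttA binds an empty E site and hydrolyses ATP to exit. Changing both catalytic Walker B glutamates to glutamine gives EttA-EQ2, which stays bound. Purify it along with active EttA, repressing its expression before induction because it halts growth.

Initiating ribosomes also have empty E sites, so EQ2 yields a start-codon band. Capture there is incomplete, however, and those that escape can be caught at the motif. Hence use 5 µM of each protein first, and try less mutant if all its signal lies at initiation.

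Because an inhibitor could create unrelated stops, we also need a template whose acidic residues become asparagine or glutamine. Two templates multiplied by three treatments (buffer, active EttA and EQ2) give six reactions. A band is motif-specific only if the neutral template lacks it under the matching treatment.

To fix positions, mark initiation on both templates with retapamulin or thiostrepton, exclude stops found without ribosomes, and use sequencing ladders to count 15–16 nucleotides upstream to the P site.

The readings now follow. Ribosomes that wait unaided give a buffer band, which rescue removes. Unstable complexes can give an EQ2 band with none in buffer, and perhaps a faint one with active EttA.

This reasoning has only limited, qualitative support. Identify the causal residue through reporter point mutations, and test the presumed drop-off separately by looking for released peptidyl-tRNA.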